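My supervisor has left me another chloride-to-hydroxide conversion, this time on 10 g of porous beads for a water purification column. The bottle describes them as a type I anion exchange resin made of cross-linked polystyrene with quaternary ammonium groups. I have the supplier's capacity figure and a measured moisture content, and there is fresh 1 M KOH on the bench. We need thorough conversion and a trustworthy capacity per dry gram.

Could strong base spoil a result reported per gram? It can when the solid is Co2Cl2(bbta), because some framework cobalt may end up as Co(OH)2. There I would choose 1 M aqueous ammonia, at 1 mL per mg, for three day-long soaks at room temperature. Findings on that exchange are mixed, so its product needs a purity check too.

These beads are entirely organic, though. They have no metal to lose, and this type of resin is routinely regenerated with strong alkali. The KOH on the bench is the right choice.

I will swell the beads in water, pack the column, and pass KOH through slowly at room temperature. I will continue until a sample of effluent, acidified with nitric acid, gives negligible cloudiness with silver nitrate. Then I will rinse with CO2-free water until the outflow is nearly neutral. Finally, I will displace the hydroxide from a weighed portion with excess sodium chloride, titrate it with standard acid, and compare the capacity with the supplier's figure on the same basis.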